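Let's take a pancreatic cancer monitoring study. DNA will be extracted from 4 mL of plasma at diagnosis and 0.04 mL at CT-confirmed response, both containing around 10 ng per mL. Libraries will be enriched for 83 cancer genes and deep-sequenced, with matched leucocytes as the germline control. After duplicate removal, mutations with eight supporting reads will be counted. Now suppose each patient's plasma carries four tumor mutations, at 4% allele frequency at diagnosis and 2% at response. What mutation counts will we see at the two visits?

Let's follow the molecules from the tube, using 3.3 pg per haploid genome. At diagnosis, 4 mL gives us 40 ng, or about 12,000 copies of each locus. At 4%, we start with roughly 480 mutant copies per mutation. At response, 0.04 mL gives us 0.4 ng, or about 120 copies. At 2%, we start with only 2.4 mutant copies on average, and about 9% of the time a given mutation is absent from the aliquot altogether.

Now we lose material. Some stays on the extraction column, some never receives both adaptors, and some leaves with the bead and capture washes. If roughly 20–50% survives, we retain about 100–240 mutant molecules at diagnosis and about one or fewer at response. PCR can turn that survivor into thousands of reads, but duplicate removal collapses them again, so deeper sequencing adds nothing. The leucocyte comparison leaves true tumour mutations in place.

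Then we apply the eight-read threshold. Diagnosis clears it comfortably. At response, even perfect recovery would supply eight original mutant molecules only about 0.3% of the time, and counting the two strands separately would not make up the deficit after realistic losses. So we have to ask whether poorer data at response could masquerade as tumour DNA clearance. Here it would, because the mutant input falls 200-fold, of which 100-fold comes from plasma volume and only twofold from biology.

We will therefore count four mutations at diagnosis and almost always zero at response, although all four persist. To fix this, we should extract about 4 mL at both visits, giving roughly 240 mutant copies per mutation at response. We would then count four and four, and see the response as allele fractions falling from 4% to 2%. If only 0.04 mL exists, we should report that sample as insufficient.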